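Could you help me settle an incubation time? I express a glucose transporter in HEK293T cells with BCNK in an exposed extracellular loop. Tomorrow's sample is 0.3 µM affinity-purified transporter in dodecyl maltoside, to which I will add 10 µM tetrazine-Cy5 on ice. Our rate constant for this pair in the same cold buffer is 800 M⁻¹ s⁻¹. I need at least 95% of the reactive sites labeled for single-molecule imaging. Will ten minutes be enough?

Yes, ten minutes should do it. I would distrust a calculated yield if you were adding dye to intact, living cells, where an early burst can leave about four fifths of the sites unreacted and further labeling is slow. Not every lab sees that, so check against a calibrated reference if you ever move to cells. Your transporter is already purified in detergent, and your rate constant matches those conditions, so ordinary solution kinetics is appropriate.

1. Treat the dye concentration as constant, since it exceeds the protein concentration about 33-fold.
2. Calculate the observed rate as k[dye] = 800 × 0.00001 = 0.008 s⁻¹.
3. Solve for your target with t = −ln(0.05) / 0.008. This gives about 375 seconds, or just over six minutes.
4. Incubate for the full ten minutes, for which 1 − exp(−0.008 × 600) predicts about 99% labeling.
5. Remove free dye on a size-exclusion column equilibrated in your detergent buffer.

You can then image as planned, with no cell-derived correction factor.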